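Staining for F4/80 is supposed to single out macrophages so that their division can be measured. In the brown fat of chilled mice it also captures dendritic cells, which probably account for most of the apparent macrophage proliferation.

QUMA-1 staining is supposed to reveal four-stranded RNA, as it does in human cells. Applied to fixed malaria parasites, it lights up DNA as well, so total brightness exaggerates the RNA. In both cases, a total contains a contributor that the label's reputation leaves out.

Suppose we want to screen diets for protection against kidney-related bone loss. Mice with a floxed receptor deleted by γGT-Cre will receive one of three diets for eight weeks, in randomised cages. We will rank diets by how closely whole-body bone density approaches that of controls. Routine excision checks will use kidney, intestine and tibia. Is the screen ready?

Match the parts:

- The trusted stain corresponds to γGT-Cre.
- Macrophages or RNA correspond to kidney tubules.
- Dendritic cells or DNA correspond to unsampled spinal cells.
- The pooled signal corresponds to whole-body density.

If malformed vertebrae shift density up or down, a useful diet could seem to fail, or a poor one to succeed. Unlike a stain, Cre changes the animal, so separating signals cannot undo its effects.

The screen needs additions. γGT-Cre can recombine in spine although long bone tests negative. This probably causes deformities, but the evidence covers only one gene. Assay lumbosacral spine separately in several mice, score tails from birth, and radiograph spines before assigning diets. If the spine is positive, rank diets using excision-negative limb bones, supported by mineral and hormone measurements.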